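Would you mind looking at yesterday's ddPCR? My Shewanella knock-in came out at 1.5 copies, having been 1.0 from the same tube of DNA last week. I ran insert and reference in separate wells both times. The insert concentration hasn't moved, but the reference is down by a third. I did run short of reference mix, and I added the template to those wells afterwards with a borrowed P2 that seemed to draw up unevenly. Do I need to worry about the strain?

No, the strain is very unlikely to be the problem. This is the same tube of DNA, and the insert concentration hasn't changed. A reference that falls to two thirds turns a ratio of 1.0 into exactly 1.5, so the whole shift is explained by the wells you had trouble setting up.

Most likely the borrowed P2 delivered too little template. With insert and reference in separate wells, any difference in loading goes straight into the copy number, and being short by a third of a microlitre is enough if you were adding 1 µL. Running short of mix is the less likely explanation, since ddPCR tolerates modest changes in primer and probe concentration, but an underfilled well or diluted supermix can affect the droplets.

You can check both in yesterday's data. If the reference wells have normal droplet counts, above about 10,000 on a QX system, and clean clusters at last week's amplitudes, underloading fits, especially if replicates disagree. Low counts, shifted clusters or extra rain would point to the mix. Either way, I'd exclude that run and note why.

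To confirm, repeat both assays in duplicate from the same tube, thawed fully and mixed. Duplex them if the probes have different dyes, because template volume then cancels out of the ratio. Otherwise, make one batch of supermix and DNA, split it in two, and add each assay afterwards. Make 10 to 15% extra, and dilute the DNA so that you pipette about 5 µL with a pipette you trust.

I'd expect it to come back at about 1.0. If the reference is still low with shared template, try a fresh aliquot of its primers and probe, with parental DNA as a control. Meanwhile, carry on with the strain, and let the P2's owner know that it needs checking.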